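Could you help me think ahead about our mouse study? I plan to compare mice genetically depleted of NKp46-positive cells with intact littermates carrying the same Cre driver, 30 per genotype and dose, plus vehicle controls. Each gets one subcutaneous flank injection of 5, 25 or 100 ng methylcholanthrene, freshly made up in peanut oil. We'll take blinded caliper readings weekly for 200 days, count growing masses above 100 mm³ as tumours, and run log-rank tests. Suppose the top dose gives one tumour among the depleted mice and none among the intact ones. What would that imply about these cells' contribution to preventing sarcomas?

Start with how much carcinogen reaches the tissue. Your top dose is 100 ng, or 0.1 µg, whereas single-injection methylcholanthrene models normally use roughly 5 to 400 µg. Your series looks like a standard one with the units changed, making it a thousandfold too low.

Following that dose forward, some stays in the oil depot, some is cleared, and only part is activated to metabolites that bind DNA. Much of that damage is repaired, and few surviving mutations transform a cell. Only then can NKp46-positive cells affect whether a clone becomes a measurable mass. With fiftyfold less than even a conventional low dose, there will probably be almost nothing for them to eliminate. Vehicle controls would look clean either way.

You could also miss slow tumours that remain below 100 mm³ at day 200, but longer observation is unlikely to compensate for such a dose shortfall.

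One tumour in 30 versus none in 30 would therefore tell you essentially nothing about these cells' contribution. The log-rank p value would be roughly 0.3, and nearly tumour-free groups are expected whether protection is strong or absent. Before injecting, check the units and dilution calculation, as you probably want 5, 25 and 100 µg, subject to your animal protocol. Confirm depletion, and establish that the top dose produces sarcomas in a substantial fraction of intact mice. A known susceptible group, such as interferon-gamma-deficient mice, would then show whether your assay can detect lost surveillance.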